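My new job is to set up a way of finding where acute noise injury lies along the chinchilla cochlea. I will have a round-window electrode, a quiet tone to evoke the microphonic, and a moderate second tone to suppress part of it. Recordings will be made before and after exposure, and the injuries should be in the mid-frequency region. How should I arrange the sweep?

My first instinct is to keep the tones close together, but that leaves little to measure. The quantity I need is the residual, the vector difference between probe-frequency responses without and with suppression. For a 4-kHz probe, it is only about an eighth of the full response when the suppressor is nearby. It is about two fifths when the suppressor is at 2.1 times the probe frequency. Phase cancellation may explain the gap, but I can use the larger signal without settling that.

Next I need to know which place each point represents. The residual follows the suppressor's place, so my list of targets becomes my list of suppressors. Dividing each by 2.1 gives the probes.

I can start with probes at 30 dB SPL and suppressors at 55, through separate speakers. Half the difference between repeats will give me noise, and I want baselines more than 6 dB above that.

This isn't established for more apical injury, but ours should be in range. I will sweep at the fixed ratio and graph the loss by suppressor frequency.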